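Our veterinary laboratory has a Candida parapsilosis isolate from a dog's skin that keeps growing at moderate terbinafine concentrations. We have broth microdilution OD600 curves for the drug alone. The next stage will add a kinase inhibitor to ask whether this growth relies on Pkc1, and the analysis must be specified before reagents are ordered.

An unchanged dose response can reflect interference between compounds even when the inhibited kinase matters. In Candida albicans, cercosporamide can miss terbinafine sensitization and reportedly protects hypersensitive mutants, despite enhancing fluconazole.

We will therefore order staurosporine, use the highest dose allowing about 90% growth, and compare terbinafine MIC80 with and without it, normalizing each arm to its terbinafine-free wells. Transfer to this species is uncertain, so we will check inhibitory terbinafine concentrations for improved growth, which would invalidate a negative. Sensitization will require genetic follow-up because staurosporine is unselective.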